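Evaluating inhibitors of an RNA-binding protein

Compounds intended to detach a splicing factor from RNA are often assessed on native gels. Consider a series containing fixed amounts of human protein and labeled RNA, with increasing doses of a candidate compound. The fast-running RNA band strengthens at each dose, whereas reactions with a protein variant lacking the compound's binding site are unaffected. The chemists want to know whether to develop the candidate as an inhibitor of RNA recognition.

A stronger free band is insufficient grounds for that decision. A compound that stops protein and RNA from clumping nonspecifically gives the same result with little change in affinity. It would also fail on the variant, since it must bind to act.

Begin by tracing the recovered RNA. Scan the gel with its wells, and divide the free, complex, well and smear signals by the total in an RNA-only lane of equal input. One minus their sum is the missing fraction, which normalization within lanes would conceal. Displacement drains the discrete complex. Solubilization drains the well or missing fractions and can leave the complex untouched.

Next, check whether unrelated RNA also disappears, and whether centrifugation removes less label when compound is present.

Finally, measure full binding curves in cleared solution without compound, with saturating compound and with a nonbinding analogue. If clearing removes much material, lower the protein concentration or adjust the buffer first. Accept inhibition only when the fold increase in Kd clearly exceeds both replicate variation and the analogue's effect.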